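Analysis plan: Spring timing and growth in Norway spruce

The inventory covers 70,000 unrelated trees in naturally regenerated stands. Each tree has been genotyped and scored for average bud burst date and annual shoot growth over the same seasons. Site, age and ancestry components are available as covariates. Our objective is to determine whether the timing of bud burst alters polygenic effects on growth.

Both measurements develop from a tree's genes and surroundings, so vigor could also alter genetic effects on timing. Bud burst date (E) would then include a genetic value multiplied by growth (Y). Any product using observed dates would carry growth itself, a source of bias that robust errors leave intact. We will therefore use genetically predicted timing in the product.

After standardizing both traits, we will fit two covariate-adjusted scans in 80% of trees: Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E), and E ~ dⱼGⱼ. In the other 20%, dosages weighted by a, b and d will give standardized scores S_add, S_int and S_E. Provided S_E predicts timing, we will test the product in:

Y ~ S_add + E + S_int + S_int×S_E + covariates

The entire analysis will be rerun with growth as the modifier, using a threshold of 0.025 per direction.

Because validation is largely simulation-based and power is reduced, we will assess calibration and power by simulating null and one-way interactions on these genotypes. A single significant direction, with adequate power in the other, will be reported as asymmetry without a causal claim.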